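Dear colleague,

Whatever you wrongly hold fixed in a model, something else will shift to cover for it. Atmospheric chemists who leave gas combustion off their list of carbon sources can get an inflated figure for garbage burning, probably because the two share marker compounds. Their fit scarcely complains.

Imaging researchers meet this when measuring brain perfusion with labelled water. If they assume that none reaches the cerebrospinal fluid, the signal from that fluid is attributed largely to grey matter, which then seems better supplied with blood than it is.

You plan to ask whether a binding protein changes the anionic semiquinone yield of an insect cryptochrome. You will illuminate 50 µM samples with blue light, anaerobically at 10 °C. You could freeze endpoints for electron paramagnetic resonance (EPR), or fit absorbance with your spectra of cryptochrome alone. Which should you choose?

Your missing source would be any spectral change on binding, and the radical concentration would cover for it. Unlike the omitted gas or fluid, it could subtract signal, disguising stimulation as indifference or inhibition. An electron transfer flavoprotein's partner can lower semiquinone absorbance while raising the yield. Whether cryptochrome behaves similarly needs testing.

Choose EPR. Freeze matched samples with and without the binding protein, record them without saturation, and calibrate their double integrals against a spin standard. Also mix preformed semiquinone with the binding protein and compare with the summed, dilution-corrected spectra, using EPR to exclude decay. If the spectra agree, and do so for the other redox states present, you can fit absorbance thereafter.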